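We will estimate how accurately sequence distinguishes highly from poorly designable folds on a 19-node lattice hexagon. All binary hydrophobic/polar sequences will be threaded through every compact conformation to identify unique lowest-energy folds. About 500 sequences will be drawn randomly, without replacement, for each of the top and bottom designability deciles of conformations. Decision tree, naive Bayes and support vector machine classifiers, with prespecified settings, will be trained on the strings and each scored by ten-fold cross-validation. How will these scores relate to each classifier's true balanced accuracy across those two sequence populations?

You have 524,288 possible strings, of which only those with unique ground states qualify. Each validation round trains on about 900 and tests on 100 unseen ones, and equal class sizes make ordinary accuracy an estimate of balanced accuracy.

Could the classifiers separate arbitrary sets of strings? They could partly memorise the training set, but that would not predict held-out labels. Without a population difference, you would score about 50%, with a standard error of roughly 1.6 points. A spurious 70% is far beyond that, and prespecified settings remove optimism from tuning.

Similar sequences, including those sharing a conformation, will fall on both sides of a split. That would matter if you were claiming performance on unseen conformations. Your target is these two sequence populations, however, and random sampling gives held-out sequences the same kinds of relatives as other unsampled members.

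The bottom decile has the smallest supply of sequences, so 500 could be an appreciable share of it. Sampling without replacement still prevents duplicates. Scoring the final model over the entire population would include its training members and could give a somewhat higher figure, but the estimate for unseen members remains sound.

Each score should therefore be close to that classifier's true balanced accuracy, within roughly two to three percentage points at 95% confidence. Expect slight pessimism, probably a point or less, from training on 900 sequences instead of 1,000. Report all three scores, since selecting only the winner would add a little optimism.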